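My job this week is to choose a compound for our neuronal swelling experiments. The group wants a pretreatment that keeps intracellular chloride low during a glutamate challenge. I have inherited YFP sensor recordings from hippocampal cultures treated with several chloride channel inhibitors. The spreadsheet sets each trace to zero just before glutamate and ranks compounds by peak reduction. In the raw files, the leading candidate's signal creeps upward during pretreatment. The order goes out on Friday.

I cannot rank these until I know what that creep is. Zeroing hides it, and calling it acid quenching would be a guess. An inhibitor can depolarize a neuron and load it with chloride through the remaining pathways. At room temperature, the passive level is [Cl]out × 10^(Vm/59), with Vm in millivolts, which means about 50% more for a 10 mV depolarization. Our favorite might raise the very thing we want kept low.

Here is what I need, with the second and third items taking priority.

1. I will record in tetrodotoxin and matched vehicle, then add each compound alone until the ratio settles, allowing three to four minutes for NPPB. I will log that shift and measure glutamate responses from the plateau.
2. I will repeat this in gluconate solution containing about 8 mM chloride. A creep that disappears probably reflects entry and counts against the compound. One that remains suggests pH or optics. A pH indicator will help, especially as the solution change can itself move pH.
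3. I will measure voltage in current clamp with compound, glutamate and their combination. That reveals resting depolarization and whether a smaller peak merely reflects less excitation.
4. I will use gramicidin patches to find resting and chloride reversal potentials. Passive loading is possible only when Vm is the more positive.
5. I will try to mimic the creep with one minute of 20 mM potassium. A match is only suggestive, because potassium also weakens KCC2 extrusion.
6. I will rebuild the spreadsheet with separate baseline, peak and recovery columns, comparing all candidates because none is selective.

My recommendation will favor the compound that keeps actual chloride lowest across pretreatment, challenge and recovery. Support for depolarization as the cause of such creep is limited, so I will call it a hypothesis unless clamping voltage prevents it. If we move to slices, I will need to recheck the magnitudes.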